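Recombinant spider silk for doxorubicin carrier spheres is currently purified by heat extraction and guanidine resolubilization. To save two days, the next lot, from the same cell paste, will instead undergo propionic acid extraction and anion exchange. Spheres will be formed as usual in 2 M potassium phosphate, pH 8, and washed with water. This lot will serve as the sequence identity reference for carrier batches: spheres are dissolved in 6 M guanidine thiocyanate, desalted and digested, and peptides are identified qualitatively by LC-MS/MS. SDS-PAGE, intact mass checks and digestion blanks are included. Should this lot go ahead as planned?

An identity reference must yield peptides that establish the same sequence as the carrier batches. Since the cell paste is unchanged, the new purification matters only if it alters or obscures enough of those peptides to prevent their recognition.

Covalent modification by the acid is the most direct possibility. Formic acid readily formylates proteins, but propionic acid is far less reactive, and in aqueous solution the amines are protonated and esterification of serine is unfavorable. Even if one percent of a peptide gained 56 Da, the remainder would provide essentially the same identification. Acid cleavage and glutamine deamidation should likewise be minor without prolonged heating, and the repetitive sequence supplies many copies of most peptides. Extensive adduct formation or truncation would be visible in the planned intact mass and gel checks.

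Carryover is also small relative to what follows. Any propionate surviving anion exchange meets 2 M phosphate, which would overwhelm millimolar residual acid, and is then diluted through water washes and desalting. The 6 M guanidine thiocyanate is a much greater burden on the protease, yet its removal is already part of the method and does not depend on the purification route. A different set of host proteins may accompany the silk, but contaminants at a few percent would neither mask its abundant peptides nor be mistaken for its distinctive repeats.

Purification history could plausibly change sphere size, surface charge or beta-sheet content, and these would matter for a lot used to benchmark doxorubicin loading or release. Here the spheres are dissolved in a strong chaotrope and digested, which erases those differences. Even a twofold drop in dissolved material would be tolerable, because peptide identification needs about a microgram or less, while sphere preparations ordinarily supply hundreds of times that amount.

The lot should go ahead as planned, with no additional controls. Confidence is high that it will serve as a qualitative sequence reference, and the two days can reasonably be saved.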